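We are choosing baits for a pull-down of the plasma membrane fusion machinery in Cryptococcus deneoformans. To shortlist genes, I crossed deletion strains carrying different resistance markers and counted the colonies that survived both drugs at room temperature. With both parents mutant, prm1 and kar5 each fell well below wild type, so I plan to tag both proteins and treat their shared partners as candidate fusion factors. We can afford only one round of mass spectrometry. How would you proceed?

Confirm that each bait acts in cell fusion before paying for its partners. Your plates count cells that fused and subsequently grew. In C. deneoformans, karyogamy often comes early, and losing Kar5 can remove roughly two thirds to three quarters of the colonies while leaving cell fusion intact. Neither the ability to form dikaryons nor room-temperature selection ensures their recovery.

1. Check the timing in your background. Give the parents different nuclear colors and examine early fusion products. Count karyogamy only when one nucleus contains both colors, because unisexual growth also yields monokaryons.

2. For each gene, run wild-type, one-mutant and two-mutant crosses together. A single kar5 parent can be enough to depress recovery. Include platings with three to four times more cells, and refine the amounts with a pilot dilution series.

3. Divide double-resistant colonies by colonies on drug-free medium, correcting for dilution. Divide each mutant frequency by the wild-type frequency to obtain R.

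4. Make the measurement that decides your baits. Label one parent fluorescently, mate for 24 hours, and inspect about 100 pairs connected by conjugation tubes per cross. The fraction with signal in both partners, divided by the wild-type fraction, is F.

5. Keep genes with low F, as expected when both parents lack PRM1. Set aside those with low R but normal F, as expected for KAR5. For these, R/F roughly estimates relative outgrowth, provided that pairs form equally often.

6. Check whether the set-aside mutant accumulates products with separate nuclei, and follow some to see whether they grow. Disagreement between the assays only implies arrest or death, and Kar5 may have additional roles.

These expectations come from few strain backgrounds, so let your own F values decide. If they hold, spend the run on Prm1. Requiring candidates to bind Kar5 as well could discard the very proteins you want.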